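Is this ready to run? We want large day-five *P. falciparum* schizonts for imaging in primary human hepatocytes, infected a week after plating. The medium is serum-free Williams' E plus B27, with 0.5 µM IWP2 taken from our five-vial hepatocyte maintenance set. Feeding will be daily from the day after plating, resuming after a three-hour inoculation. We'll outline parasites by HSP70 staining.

The maintenance set caught my eye, because formulas built for host cells can disappoint when the readout is a parasite. The trap requires combining compounds and trusting the result on the basis of host condition or their separate merits. Forskolin, SB431542, IWP2, DAPT and LDN193189 together support schizonts poorly, for no established reason, though three help alone.

You are opening just one of those vials, however, so there is no combination to predict. IWP2 by itself, at that dose and in that base, increases schizont size, which is what you want. Your feeding schedule and imaging day suit it too. Run it as written.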